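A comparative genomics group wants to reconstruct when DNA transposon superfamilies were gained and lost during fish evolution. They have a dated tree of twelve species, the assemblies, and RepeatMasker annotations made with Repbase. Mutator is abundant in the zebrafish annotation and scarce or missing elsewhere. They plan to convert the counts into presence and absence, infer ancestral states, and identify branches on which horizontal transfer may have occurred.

The reconstruction depends on the states at the tips, so consider how those arise. The software matches genomic sequence to a family consensus and copies that consensus's label. If n(f,s) is the number of insertions of family f in species s, then

reported count = Σ n(f,s) × L(f),

where L(f) is 1 if the library calls the family Mutator and 0 otherwise.

Score thresholds and fragment merging refine n, but never test L. One wrong L thus contributes a whole family, creating a false presence that the reconstruction must explain by a gain or by repeated losses. Repbase's zebrafish Mutator entries have lacked transposase support, so the entire signal could arise this way.

We therefore need to replace L with V, which is 1 only for families whose membership is supported. The conserved catalytic domain supplies that evidence.

1. Retrieve each contributing consensus from the release used, and translate all six frames.
2. Compare the translations with trusted transposases spanning Mutator-like clades and other superfamilies, especially hAT and P. Omit the tested entries from the references.
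3. Profile-align candidates to curated DDE domains. Set V = 1 where the three catalytic residues and flanking blocks fit Mutator. Assess doubtful cases by maximum-likelihood phylogeny, excluding unalignable sequences.
4. For families lacking a transposase, set V = 1 only when termini and target site duplications link them to a validated family. Duplications of 8–11 bp alone are merely supportive.
5. Search all twelve assemblies by tBLASTn with one transposase per clade, because missing families create false absences. Evaluate the finds identically.
6. Check sensitivity using known, divergent elements withheld from the references.
7. Calculate Σ n(f,s) × V(f), keeping unconfirmed hits separate.

Code positive totals as present. Report the others as "none confirmed", with raw counts footnoted, and remember that ancient elements may have lost the domain. A validated but isolated presence is a candidate for horizontal transfer. If no family passes, these data support no Mutator gain to date, although they cannot settle whether fishes carry true members.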